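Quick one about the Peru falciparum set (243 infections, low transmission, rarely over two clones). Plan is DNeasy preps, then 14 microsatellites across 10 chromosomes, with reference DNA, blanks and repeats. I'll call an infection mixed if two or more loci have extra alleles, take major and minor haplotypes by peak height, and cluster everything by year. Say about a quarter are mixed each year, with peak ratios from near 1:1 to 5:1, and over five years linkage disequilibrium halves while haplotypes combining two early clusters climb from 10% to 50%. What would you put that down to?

Following the parasite genomes from the blood onward, the first place you could lose one is in sampling and amplification. A clone may be sequestered at the draw, or too scarce to give a callable peak. The DNeasy column loses DNA without caring about genotype, while PCR favours shorter alleles and adds stutter. Some mixed infections will therefore pass as single, but these mostly yield the dominant clone's true haplotype, and the losses should be similar each year.

The more serious step is turning peaks into haplotypes. At 5:1 the assignment is usually sound, but near 1:1 amplification bias can swap major and minor alleles between loci. Two intact parental clones then become two apparent recombinants, which lowers linkage disequilibrium and blurs your clusters.

Could that make your trend? With a quarter of infections mixed and two haplotypes from each, about 40% of haplotypes need phasing. If roughly a third of those are too balanced to resolve, around 13% are at risk, and only mixtures of different clusters can create false hybrids between them. That could explain much of your initial 10%. To add forty percentage points, though, essentially every mixed infection would have to go from yielding no false hybrids to yielding two. With a steady mixed fraction and similar peak ratios, that is implausible.

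Finally, clustering could force immigrant lineages into looking like blends of the early groups. Immigrants would tend to bring new alleles, however, whereas local offspring carry the early alleles reshuffled, which is what you describe.

I'd put it down to real outcrossing between the early lineages, followed by spread of their offspring. A quarter of infections being mixed gives mosquitoes ample opportunity to take up two clones, and markers on ten chromosomes reassort readily. Phasing errors may inflate the absolute hybrid percentages, but I'd expect the trend to persist in your single-clone infections alone.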